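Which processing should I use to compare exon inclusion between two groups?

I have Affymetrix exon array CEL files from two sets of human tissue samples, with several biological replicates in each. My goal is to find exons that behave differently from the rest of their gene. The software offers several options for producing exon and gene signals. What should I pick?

A common choice is PLIER for exons and IterPLIER for genes, but IterPLIER tends to give larger expression changes. Subtracting them makes exons look skipped wherever the gene rises and included wherever it falls, even at strict significance thresholds.

Pick RMA for both. Its output is already log2, so calculate exon minus gene in every sample and test that between groups. The group difference is the splicing index. Before trusting your list, correlate this index with gene log2 fold change. The result should be close to zero, and a clearly negative value suggests that expression is leaking through.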